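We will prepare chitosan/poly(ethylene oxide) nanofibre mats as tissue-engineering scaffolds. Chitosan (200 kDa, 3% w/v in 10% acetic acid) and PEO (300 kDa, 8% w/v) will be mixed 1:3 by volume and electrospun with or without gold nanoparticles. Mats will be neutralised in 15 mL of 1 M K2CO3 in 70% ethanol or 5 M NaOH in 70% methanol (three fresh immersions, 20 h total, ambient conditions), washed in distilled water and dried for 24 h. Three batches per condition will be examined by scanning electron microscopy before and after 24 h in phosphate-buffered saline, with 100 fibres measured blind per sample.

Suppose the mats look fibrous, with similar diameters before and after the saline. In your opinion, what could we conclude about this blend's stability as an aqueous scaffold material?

The starting composition matters here. One volume of 3% chitosan with three volumes of 8% PEO gives a mass ratio of 3:24, so the spun polymer is about 11% chitosan and 89% PEO.

Neutralisation makes chitosan insoluble by deprotonating its amines, but does nothing equivalent for PEO, which is not crosslinked and dissolves in water and aqueous alcohols. Could enough stay trapped for the mat still to count as the same blend? That is unlikely. The fibres are probably only hundreds of nanometres thick, and they spend 20 h in three fresh baths before a water wash. Concentrated salt or alkali may limit dissolution in the baths, but that protection disappears in distilled water. Some PEO may remain entangled, yet so little chitosan is unlikely to retain eight times its own mass, with or without gold.

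Most of the PEO will therefore probably be gone before the saline test begins. The remaining chitosan can preserve a fibrous network, perhaps thinner or partly fused, and microscopy cannot identify which polymer it contains. Similar diameters before and after saline would then be unsurprising, because both images come after the main loss. Blind measurement and replicate batches do not change that.

Weigh dried mats as spun, after neutralisation and washing, and after saline, and image the as-spun fibres too. Complete PEO extraction would remove nearly nine tenths of the polymer mass. Confirm the composition by infrared spectroscopy or by the loss of the PEO melting peak near 65 °C in calorimetry.

You could conclude that the treated mats, probably now mostly chitosan, keep their fibrous form, as seen after drying, through 24 h in saline. They may be useful scaffolds, but the result would not show that the chitosan/PEO blend you spun is stable in water.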